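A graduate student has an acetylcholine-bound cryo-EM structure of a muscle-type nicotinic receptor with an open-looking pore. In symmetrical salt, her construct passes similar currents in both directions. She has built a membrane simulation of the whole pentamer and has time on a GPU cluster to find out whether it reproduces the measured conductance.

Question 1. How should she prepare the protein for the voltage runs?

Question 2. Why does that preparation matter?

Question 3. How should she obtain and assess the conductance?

Answer 1. She should relax it for about 1 µs without voltage or backbone restraints, and only afterwards restrain it. She needs about four replicates, with acetylcholine weakly tethered. When domain RMSDs, hydration and the radii of the pore and its entrances stop drifting, she picks at least two still-hydrated snapshots with typical side portals, blind to their currents. Each becomes its own backbone reference at 5 kcal/mol/Å².

Answer 2. Cations may enter mostly through portals between the extracellular subunits, and these can be cramped even when the gate is open. Holding the original coordinates would then starve the pore, giving severalfold too little inward current and a rectification the real channel lacks. Widening can take hundreds of nanoseconds, so routine equilibration is too brief.

Answer 3. She should divide net transferred charge by time in at least three 150 ns runs at each of 0, ±100 and ±250 mV. Both slopes and their ratio need comparing with experiment, as an outward match alone can mislead. Improvement may be partial, with excess outward current. The remedy is not established across receptors, so she should also run the original coordinates as a control.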